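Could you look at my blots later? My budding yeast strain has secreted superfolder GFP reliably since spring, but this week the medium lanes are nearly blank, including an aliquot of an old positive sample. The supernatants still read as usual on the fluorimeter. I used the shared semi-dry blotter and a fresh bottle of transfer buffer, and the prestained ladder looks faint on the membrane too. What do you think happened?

My best bet is a failed transfer, with the new buffer as the prime suspect. Normal fluorescence says the GFP is still being secreted, and the faint prestained ladder puts the problem before the antibody steps.

Stain the membrane with Ponceau S and the transferred gel with Coomassie, if you still have it. Medium lanes carry little protein, so judge by the ladder and any lysate lanes. Protein left in the gel means poor transfer, while an empty gel and membrane suggest it passed through or went the wrong way.

I'd check these in order:

1. The buffer may be wrongly diluted, missing methanol or meant for another system. Make your own with 25 mM Tris, 192 mM glycine and 20% methanol, without adjusting the pH. Leave out SDS, which can reduce binding of small proteins like GFP.
2. The blotter may have changed settings or poor contact. Check the program, clean the plates with water, and use fully soaked papers trimmed to the gel. The membrane goes on the anode side. For one minigel, 15 V for 20 to 30 minutes is a reasonable start.
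3. The membrane may not be binding. PVDF needs wetting in pure methanol, then equilibrating in buffer without drying out. Nitrocellulose goes straight into buffer.

The quickest test is to run duplicate lanes of ladder and your old positive, cut the gel in half, and transfer the halves separately with the suspect and homemade buffers. Put a second membrane behind the first to catch anything passing through, and note the current, since a big difference points to a buffer mistake. You can read the result from the ladder straight away.

If both halves fail, use a wet tank at 100 V for an hour with cooling, and have the blotter checked. Send over the blot images with the ladder visible, and keep this week's supernatants frozen, as they should be fine to rerun.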